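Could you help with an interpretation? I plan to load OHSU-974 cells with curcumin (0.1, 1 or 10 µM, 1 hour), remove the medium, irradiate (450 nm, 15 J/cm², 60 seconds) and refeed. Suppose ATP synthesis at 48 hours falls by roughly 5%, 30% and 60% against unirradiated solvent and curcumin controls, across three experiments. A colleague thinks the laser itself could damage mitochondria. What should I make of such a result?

Curcumin absorbs blue light and, once excited, generates reactive oxygen species that can damage mitochondrial membranes and respiratory proteins. At a fixed light dose, that damage should grow with the amount of curcumin in the cells. Endogenous flavins and porphyrins also absorb blue light, so the laser could in principle do some harm alone.

Your dose series shows how large that harm could be. Every irradiated group receives the same 15 J/cm², yet the 0.1 µM group loses only about 5% of its ATP synthesis. Even if the laser caused all of that loss, it could not explain the rise to 30% and 60% when only the curcumin changes. For a large laser effect to be hidden, 0.1 µM curcumin would have to protect almost completely while 1 µM did harm, which is implausible. Your unirradiated curcumin controls already account for toxicity in the dark.

I would read the result as concentration-dependent impairment of ATP synthesis by light-activated curcumin, with the laser alone contributing roughly 5% or less.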